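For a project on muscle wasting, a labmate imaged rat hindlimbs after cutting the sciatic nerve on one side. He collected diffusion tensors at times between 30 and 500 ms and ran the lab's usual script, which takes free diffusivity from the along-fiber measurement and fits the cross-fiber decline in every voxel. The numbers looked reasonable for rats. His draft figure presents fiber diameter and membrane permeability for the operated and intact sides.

The script's default could imitate the damage he is looking for. Axial diffusivity (AD) probably overestimates free diffusivity D0, and the permeable barrier model compensates by reporting thinner, leakier fibers. Reasonable numbers cannot rule this out, since parameters picked at random look reasonable too.

The main repair is to measure the ratio D0/AD. Pool radial diffusivity over a large muscle region in each limb, release all three parameters, and divide the resulting D0 by AD averaged beyond 50 ms. The familiar 0.9 comes from healthy humans and may not transfer, so examine denervated and intact muscle separately. Scale each limb's AD by its group's ratio, hold D0 there, and rerun the voxels with membrane time τ bounded around the rats' own regional estimates.

Repeat with D0 10% higher and lower. Values of τ collecting at the lower bound suggest excessive D0, and at the upper bound the reverse.

The figure should show diameter, with the free regional fits alongside as a cross-check. Remove the permeability panel, because √(D0/(4τ)) will chiefly display AD and the chosen bounds.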